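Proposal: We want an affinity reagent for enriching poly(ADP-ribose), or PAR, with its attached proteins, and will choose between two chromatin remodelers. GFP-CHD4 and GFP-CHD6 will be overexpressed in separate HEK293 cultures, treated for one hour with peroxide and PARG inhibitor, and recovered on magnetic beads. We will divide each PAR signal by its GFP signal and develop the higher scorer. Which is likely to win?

Review: This contest lets each competitor alter the pool from which it is fishing. If an abundant protein restrains the cellular response that produces its target, it will retrieve little target whatever its affinity. Correcting for the amount of protein leaves that handicap untouched.

I expect CHD4 to win, because its cultures retain PAR induction and the CHD6 cultures will offer little polymer. That outcome would not tell you which protein captures PAR better from an outside sample, and you might discard a useful reagent.

The specific obstacle is that surplus CHD6 strongly cuts PAR formation after peroxide, which PARG inhibition cannot make good. First measure total PAR with each fusion and with GFP alone, after an hour in 5 µM inhibitor with or without 1 mM peroxide. If the CHD6 cultures show the expected deficit, give both proteins an identical supply. Prepare one batch of biotin-PAR streptavidin beads and one of biotin-only beads. Rotate 5 µL portions with 2 mg of extract from unstressed cells for two hours at 4°C, including a GFP-only extract. Wash, blot for GFP, and compare the fraction of each fusion captured above its biotin-only background.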